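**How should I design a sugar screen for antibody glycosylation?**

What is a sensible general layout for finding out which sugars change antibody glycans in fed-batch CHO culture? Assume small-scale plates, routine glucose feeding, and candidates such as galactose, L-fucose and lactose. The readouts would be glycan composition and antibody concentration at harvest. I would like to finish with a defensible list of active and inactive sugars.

The usual screen adds a bolus of each candidate to fully glucose-fed cultures, which can put useful sugars on your inactive list. Galactose and fucose can do very little that way, yet work when they replace a good part of the glucose. Whether ratio, amount or timing accounts for this is unknown. Lactose raises galactosylation about equally either way in plates.

Outcomes vary from lab to lab, so run glucose alone, bolus and replacement together in your line, with replicates. Whenever you would feed an amount S of glucose, give f × S of candidate plus (1 − f) × S of glucose, specifying mass or moles. Work down twofold from f = 0.833 for galactose and f = 0.666 for fucose. Check viability, osmolality and remaining glucose, and try reducing f if glucose hits zero.

Track titer, which high fucose lowers. Score fucose on total afucosylated minus high-mannose glycans, then normalize to controls.

Keep successful boluses. Where only replacement succeeds, take the lowest useful fraction with acceptable titer into bioreactors. List a sugar as inactive under your conditions only when every regimen fails.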